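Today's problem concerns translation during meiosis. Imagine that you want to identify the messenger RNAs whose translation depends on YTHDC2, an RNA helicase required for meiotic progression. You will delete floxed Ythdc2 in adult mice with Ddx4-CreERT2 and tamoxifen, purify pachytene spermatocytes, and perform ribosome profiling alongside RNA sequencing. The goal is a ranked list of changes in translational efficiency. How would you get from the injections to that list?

A hasty list could declare real targets unaffected, or report a shift in cell stages as a change in translation. Both errors can follow from waiting a week or two for a thorough knockout and sequencing whatever is left.

Consider what happens when this driver deletes Hnrnpa2b1. Depletion is poor as the injections finish. Two days later, most spermatocytes lack the protein and late pachytene numbers are close to normal. But deficient cells die by apoptosis. Expect only about a quarter of the late pachytene population on day 4 and next to none on day 6, when most of the pachytene cells you can still find contain the protein. For that gene, you harvest adults on day 2.

Ythdc2 may keep a different timetable, so we find its window before committing the cohort.

First, take two or three knockouts and tamoxifen-treated controls on each of days 0, 2, 4 and 6 after the last dose. Stain sections for YTHDC2, for SYCP3 to follow prophase, and for H1t to recognise cells from mid-pachytene onward. Stage the tubules with peanut agglutinin.

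Second, count your target cells per tubule and score the YTHDC2-negative fraction at each meiotic stage. Extend the series if depletion remains poor. Do not substitute a whole-testis blot, because a band also fades when the cells producing it die.

Third, choose the earliest day when most target cells are negative and enough remain for footprint libraries. Purify both genotypes on that day, checking depletion and stage composition in an aliquot from each preparation.

Finally, calculate translational efficiency for each gene as normalised footprint counts divided by normalised RNA counts, and rank the knockout-to-control changes across biological replicates.

So the first mice you order are for the staining series, and you set the profiling date from their sections.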